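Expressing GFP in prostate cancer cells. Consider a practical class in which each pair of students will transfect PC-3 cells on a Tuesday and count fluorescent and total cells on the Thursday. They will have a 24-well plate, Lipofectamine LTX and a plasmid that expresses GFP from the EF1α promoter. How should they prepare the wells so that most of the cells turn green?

Use one tenth of the standard plasmid dose, and leave the lipid volume alone. With the familiar 1 µg per well, only about 40% of these cells become positive. With 0.1 µg, about 70% do.

Plate 50,000 cells in each well. Form complexes from 0.1 µg plasmid and 2.75 µL lipid reagent per well, and add them to the cells, for which serum-free medium is workable. Add neither carrier DNA nor empty vector, since omitting them costs nothing and including them may forfeit the increase. Count between 24 and 48 hours later.

It is natural to expect more plasmid to reach more cells, but DNA in the cytosol also sets off innate defences. Milder activation of those defences probably explains why less works better, although the tenfold higher ratio of lipid to DNA could itself improve delivery. Keeping the full lipid volume secures the benefit under either explanation.

A different cell line, reagent or construct would call for a dose check. With the materials on this bench, the class should go straight to 0.1 µg per well.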